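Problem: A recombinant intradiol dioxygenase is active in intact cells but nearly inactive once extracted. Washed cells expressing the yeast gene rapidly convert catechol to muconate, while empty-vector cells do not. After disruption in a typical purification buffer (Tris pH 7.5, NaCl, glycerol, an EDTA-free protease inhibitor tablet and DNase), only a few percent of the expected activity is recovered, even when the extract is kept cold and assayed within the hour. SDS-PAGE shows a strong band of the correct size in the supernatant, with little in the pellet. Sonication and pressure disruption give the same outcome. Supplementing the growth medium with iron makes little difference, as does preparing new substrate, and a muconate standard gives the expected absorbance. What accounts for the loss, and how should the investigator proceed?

The likeliest cause is the protease inhibitor tablet. Roche cOmplete EDTA-free can almost abolish the activity of a yeast catechol 1,2-dioxygenase, so the absence of EDTA does not make a tablet safe. The cells make active, soluble enzyme, and the buffer is common to both disruption methods. The responsible ingredient and mechanism are unknown, and sensitivity may vary between enzymes, so this needs a direct test.

The investigator should split one fresh pellet and lyse it in complete buffer, buffer without the tablet, and 50 mM Tris or HEPES alone. The extracts should be assayed promptly and unfrozen, since storage can also destroy activity. Adding each ingredient back to an active extract at its original concentration and exposure time then identifies the culprit, including any sensitivity to salt. That ingredient should be omitted from a fresh preparation, since the inhibition may not reverse on dialysis. Working quickly in the cold usually controls proteolysis adequately. If it does not, individual inhibitors can be tested the same way.

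If all three extracts are inactive, the next candidate is loss or reduction of the ferric iron after lysis, which supplementing the medium would not prevent. The test is to desalt tablet-free extract, incubate in air with 50 to 100 µM fresh iron salt for 30 minutes, and assay against an iron-only blank. It is also worth spiking muconate into the actual reaction, because nucleic acids can saturate A260 and hide activity even when a clean standard reads correctly. Dilution fixes that.

Failing these, concentrated extracts may preserve a fragile oligomer, and washed cells remain a practical catalyst for making muconate.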